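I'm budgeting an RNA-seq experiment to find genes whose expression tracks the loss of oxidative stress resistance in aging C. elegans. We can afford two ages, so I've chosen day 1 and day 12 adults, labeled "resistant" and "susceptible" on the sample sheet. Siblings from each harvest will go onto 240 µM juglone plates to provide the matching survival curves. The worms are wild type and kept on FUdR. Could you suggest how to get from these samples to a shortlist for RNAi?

A juglone survival curve arises from how much compound enters the worm and how well the worm defends itself, and both may change with age. Resistance can peak near day 3, with day 1 adults dying sooner than day 12 adults. Your labels could therefore be backward.

Before sequencing, stagger cohorts and test days 1, 3, 5, 8 and 12 together on fresh plates. Score hourly, using at least three biological replicates of twenty worms per age. Labs disagree about the early trend, so let this pilot choose your samples. Sequence the observed peak against a clearly weaker, later age.

Check that pair on chronic paraquat and heat too, and treat a reversal confined to juglone as assay-specific. Greater uptake in young worms is possible but untested. Early gains may also be real protection: in liquid, resistance can climb until about day 6 at 42°C and day 10 in severe peroxide, where the rise persists with impaired feeding.

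Then shortlist genes that fall after the peak, and test whether knocking them down reduces survival at that age.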